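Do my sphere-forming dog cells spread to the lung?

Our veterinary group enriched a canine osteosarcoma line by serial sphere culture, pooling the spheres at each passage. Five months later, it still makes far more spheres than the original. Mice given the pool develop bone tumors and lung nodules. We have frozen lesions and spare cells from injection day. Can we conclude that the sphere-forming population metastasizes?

You can't yet. A pool can keep making spheres while retaining many parental-like cells, and those could have produced almost every nodule. Find a heritable marker separating the populations, such as DNA content or a copy-number change, using normal dog cells as your diploid reference. Measure the enriched population's share of the injection-day cells, then its share of canine tumor cells in each lesion, excluding mouse stroma. Confirm ancestry with a second marker. Attribute spread only to populations found in the lungs. Until then, report that the pool metastasized.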